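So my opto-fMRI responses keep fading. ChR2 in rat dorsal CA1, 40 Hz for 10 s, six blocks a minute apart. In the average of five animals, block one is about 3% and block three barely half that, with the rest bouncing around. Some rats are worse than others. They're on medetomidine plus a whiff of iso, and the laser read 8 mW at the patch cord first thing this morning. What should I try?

My best bet is that block one triggers an afterdischarge, sometimes with spreading depolarization, leaving CA1 depressed for minutes. Ten seconds at 40 Hz can do that, and medetomidine offers little protection.

Plot each rat's unfiltered time course. Look for signal that outlasts the light, spreads, or shifts the baseline, which can itself make blocks two and three look small. If only some rats have a prolonged first response, average them separately, since their later blocks may differ too. Then confirm with LFP on the bench under identical sedation. Next time, try 10 to 20 Hz for 5 s with 5 ms pulses, three minutes apart, working up from 1 to 2 mW.

If the LFP is clean, suspect incomplete vascular recovery, which longer gaps should fix. ChR2 desensitization largely recovers within a minute. If fading persists, check laser output across all six blocks, and bracket the run with forepaw stimulation to catch sedation drift.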